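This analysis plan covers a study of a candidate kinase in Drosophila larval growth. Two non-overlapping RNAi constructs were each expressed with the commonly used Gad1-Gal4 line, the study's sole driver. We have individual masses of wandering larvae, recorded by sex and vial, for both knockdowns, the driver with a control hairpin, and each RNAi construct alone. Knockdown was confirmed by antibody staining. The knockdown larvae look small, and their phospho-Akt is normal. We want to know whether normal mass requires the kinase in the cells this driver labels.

Size phenotypes can be assigned to the wrong neurons when matching results from VGAT-Gal4 and Gad1-Gal4 are taken as proof of a GABAergic requirement. The common lines label different, only partly GABA-positive larval populations, and VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). With that driver, IPCs must be tested and subtracted even if insulin signalling looks normal. Here the only driver is Gad1-Gal4, which does not label IPCs, and the question concerns its own cells. We will therefore use the ordinary comparison of knockdown with controls.

1. We will confirm from the records that all genotypes shared the same food, temperature, rearing density and staging criteria. Exclusions will be limited to documented damage or weighing errors and made blind to genotype.

2. We will average mass within each vial, separately for females and males. The vial is the replicate because its larvae share an environment.

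3. For each sex, we will fit a linear model of vial mean mass against genotype, including collection day if there were several. We will inspect the residuals and use log mass if the spread rises with the mean.

4. We will compare each knockdown with the driver control and its own RNAi-only control, applying the Holm correction across these planned comparisons.

5. We will report each effect with a 95% confidence interval, calculating percentage change as 100 × (knockdown mean − control mean) / control mean. Plots will show every vial.

6. We will accept a requirement in a given sex if both constructs reduce mass relative to both controls. If only one does, we will consider unequal knockdown or an off-target effect and report the question as unresolved.

If the criterion is met, we will conclude that the kinase is required in Gad1-Gal4-expressing cells for normal larval mass.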